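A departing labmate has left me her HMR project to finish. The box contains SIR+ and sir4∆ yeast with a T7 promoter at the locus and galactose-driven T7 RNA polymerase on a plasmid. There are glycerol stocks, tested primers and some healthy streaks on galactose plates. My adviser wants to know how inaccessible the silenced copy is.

Those streaks won't do, because the cells have been making polymerase for generations. Silencing gives way with that much exposure, and a block of a hundredfold or better could look like severalfold. I'll return to the freezer, recover cells without galactose, and grow them in 2% raffinose. Once OD600 hits 0.7, I'll add 2% galactose, collecting at 0, 0.5, 1, 2, 4 and 8 hours. Then I'll divide control-normalized reporter RNA in sir4∆ by that in SIR+. Two hours will be my stated comparison, if sir4∆ is bright by then and SIR+ still quiet.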